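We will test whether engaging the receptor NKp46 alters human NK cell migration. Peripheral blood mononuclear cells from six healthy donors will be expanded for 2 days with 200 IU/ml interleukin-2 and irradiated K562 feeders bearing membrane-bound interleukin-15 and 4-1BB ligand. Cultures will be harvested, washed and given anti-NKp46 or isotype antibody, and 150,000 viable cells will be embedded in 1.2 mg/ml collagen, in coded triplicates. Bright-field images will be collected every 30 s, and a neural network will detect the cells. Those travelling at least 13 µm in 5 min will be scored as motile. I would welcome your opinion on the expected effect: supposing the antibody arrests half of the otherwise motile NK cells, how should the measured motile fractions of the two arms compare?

Arresting half of the motile NK cells halves the measured motile fraction only if essentially all the moving cells are NK cells. The starting material here is peripheral blood mononuclear cells, typically about 5 to 20% NK cells, with T cells in the majority. These feeders produce NK-dominated cultures over one to several weeks. At two days, NK cells have barely begun dividing, and no purification step is described. The embedded cells will therefore still be largely T cells, which also crawl through collagen, can exceed 13 µm in 5 min, and cannot be reliably distinguished from NK cells by an ordinary bright-field detector. Nearly all lack NKp46.

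Having the same bystanders in both arms does not cancel their influence, because they add an unchanged motile population to each. The ratio of antibody to isotype motile fractions is 1 − 0.5q, where q is the NK share of motile cells in the control. For a rough q of 0.1 to 0.3, the ratio is 0.95 to 0.85. Even if activation made NK cells half of all movers, it would be 0.75.

Residual feeders are a smaller concern. They are large enough to exclude by size, and if counted as stationary cells in equal numbers, they lower both fractions proportionally and leave the ratio intact.

The anti-NKp46 arm should thus show only a slightly lower motile fraction, by roughly 5 to 15% in relative terms. A control value of 30% might become about 27%, rather than 15%, and a strong effect on NK cells could easily be read as no effect. NK cells should be isolated by negative selection before antibody treatment, or expanded for around two weeks with remaining T cells depleted. In either case, the CD56-positive, CD3-negative proportion should be confirmed for each donor before embedding. Only with high purity should the measured fraction approach half the control value.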